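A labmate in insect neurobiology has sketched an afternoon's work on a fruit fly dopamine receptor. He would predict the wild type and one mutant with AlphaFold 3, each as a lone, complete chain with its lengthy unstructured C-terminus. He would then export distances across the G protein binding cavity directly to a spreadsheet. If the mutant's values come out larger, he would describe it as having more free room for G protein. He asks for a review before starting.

The spreadsheet cannot show whether that room is free. AlphaFold 3 frequently buries the tail of partnerless human PAR1 in the corresponding cavity. Should the fly receptor behave likewise, he would be describing occupied space as available.

He should examine about 25 structures per genotype for tail residues in the cavity, and repeat the inspection on the final 100. If any appear, he can try ending the input after helix 8, the small helix beyond the last membrane crossing, and rerunning identical seeds. Merely deleting atoms leaves the walls where they were. Helix 8 should stay folded, and a neighboring cut should give similar answers. He should then compare width distributions with and without the tail, including how often the cavity is narrow.

"Do we actually know why the program puts it there?" he asks.

The reason is unsettled. In PAR1 the tail probably moves the helices, though in some forms it may just occupy an existing gap. He can decide without that explanation: if either genotype's distribution shifts, he should truncate both at the same position and report the change.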